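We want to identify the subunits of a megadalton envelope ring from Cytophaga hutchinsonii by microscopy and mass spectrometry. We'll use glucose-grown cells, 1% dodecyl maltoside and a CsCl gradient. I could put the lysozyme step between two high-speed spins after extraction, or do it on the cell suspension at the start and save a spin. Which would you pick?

Ask what stands between the reagent and its target in each version. A covering can leave a treatment incomplete however carefully you time it. Brain vessels tightly wrapped by astrocyte cells, for instance, often stain poorly with a collagen antibody, possibly because it can't get through.

In your cell suspension, the outer membrane screens the peptidoglycan. Undigested pieces probably keep OmpA-like proteins strung together, so that they sediment and band with large complexes. They could then head your protein list and pass for ring components.

I'd take the extra spin. Extract first, clarify, and centrifuge at 140,000 × g for 40 minutes. Take up the pellet in Tris buffer with 1% detergent, 500 mM NaCl, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, centrifuge again and discard the supernatant. The benefit may vary between species, so try both routes on one divided harvest and look for fewer wall-binding proteins with late digestion.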